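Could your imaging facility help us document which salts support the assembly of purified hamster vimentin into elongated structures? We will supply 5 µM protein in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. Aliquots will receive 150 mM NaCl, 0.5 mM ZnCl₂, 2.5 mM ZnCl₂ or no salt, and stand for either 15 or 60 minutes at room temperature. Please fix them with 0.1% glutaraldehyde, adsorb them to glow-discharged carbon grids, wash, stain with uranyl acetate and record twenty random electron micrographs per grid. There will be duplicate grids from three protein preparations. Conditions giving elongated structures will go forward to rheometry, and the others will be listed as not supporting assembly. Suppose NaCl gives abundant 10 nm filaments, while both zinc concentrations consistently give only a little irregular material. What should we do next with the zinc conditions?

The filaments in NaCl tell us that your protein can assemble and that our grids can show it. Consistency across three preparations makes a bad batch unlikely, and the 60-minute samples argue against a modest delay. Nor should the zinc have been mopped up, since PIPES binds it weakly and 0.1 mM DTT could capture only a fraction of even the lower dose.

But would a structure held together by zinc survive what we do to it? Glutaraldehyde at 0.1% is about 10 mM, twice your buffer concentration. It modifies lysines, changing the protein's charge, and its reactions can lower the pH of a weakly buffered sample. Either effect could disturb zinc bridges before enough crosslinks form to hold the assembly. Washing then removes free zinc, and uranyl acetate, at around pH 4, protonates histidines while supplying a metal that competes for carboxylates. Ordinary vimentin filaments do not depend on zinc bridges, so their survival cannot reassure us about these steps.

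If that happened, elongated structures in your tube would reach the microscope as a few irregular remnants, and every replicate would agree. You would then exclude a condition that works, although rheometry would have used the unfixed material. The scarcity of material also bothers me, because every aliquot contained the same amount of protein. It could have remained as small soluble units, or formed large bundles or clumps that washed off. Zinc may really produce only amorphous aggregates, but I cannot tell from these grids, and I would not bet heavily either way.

Which observation would cover both chemical damage and physical loss? Any grid method, even freezing, still involves transfer, blotting and tiny fields, so it could miss large bundles again. Light microscopy of an unfixed, unwashed reaction avoids those steps along with the glutaraldehyde and stain. There is limited experimental evidence that zinc can give bundles big enough to see this way while grids stay nearly bare, although why the grids miss them is untested.

I would list both conditions as unresolved and assemble them directly on slides. Please supply 10 µM protein in the same buffer. We would mix 5 µL with 5 µL of 1 mM or 5 mM ZnCl₂, add a coverslip, wait 15 minutes without drying, and survey wide fields by differential interference contrast. Matching slides without protein and without salt would expose mineral precipitate or existing clumps. Since thin filaments would be invisible, also spin an unfixed reaction at 100,000 × g for 30 minutes and compare pellet and supernatant on a gel before calling anything negative.

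Either zinc concentration that shows long fibres absent from the control slides should go forward to rheometry.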